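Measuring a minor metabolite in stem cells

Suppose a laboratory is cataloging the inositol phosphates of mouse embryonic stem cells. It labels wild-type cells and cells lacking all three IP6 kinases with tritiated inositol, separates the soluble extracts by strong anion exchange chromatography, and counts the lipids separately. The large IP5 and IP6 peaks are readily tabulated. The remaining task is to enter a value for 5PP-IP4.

Entering the entire matching peak would overstate the compound, because an unidentified species appears to share its position. Striking out the entry because the mutant retains a peak would also mislead, since most of the wild-type signal can require IP6Ks even in unstimulated cells.

The mutant allows an estimate, provided its IP7 and IP8 are undetectable. The analyst first uses standards and closely spaced fractions to distinguish the 5PP-IP4 position from the earlier peak of I(2,3,4,5,6)P5 or I(1,2,4,5,6)P5. Separate integration is essential, because kinase loss can drive the two in opposite directions.

Counts at the later position are then divided by lipid counts, giving W for wild type and K for the mutant labeled in parallel. The catalog entry is W − K, and the IP6K-dependent share is 1 − K/W, each averaged over three or more experiments. Both are underestimates if the unknown species increases in the mutant.

This behavior has been characterized in only one human line. Other cells and gradients may differ, so K must be measured locally.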